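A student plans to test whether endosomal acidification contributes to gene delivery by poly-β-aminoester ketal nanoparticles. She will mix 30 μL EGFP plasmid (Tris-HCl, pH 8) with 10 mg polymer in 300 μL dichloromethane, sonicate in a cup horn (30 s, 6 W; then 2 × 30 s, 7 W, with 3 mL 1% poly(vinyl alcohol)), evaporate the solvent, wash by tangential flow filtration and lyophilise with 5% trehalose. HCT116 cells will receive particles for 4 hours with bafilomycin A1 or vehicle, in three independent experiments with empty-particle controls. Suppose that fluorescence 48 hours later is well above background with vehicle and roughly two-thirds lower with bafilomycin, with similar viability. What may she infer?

If this experiment misled you, the likeliest route would be bafilomycin lowering fluorescence for a reason that empty particles and viability cannot reveal. It might suppress reporter expression after the DNA has arrived. However, a four-hour exposure ends long before most of the EGFP is made, and although the drug can wash out slowly, a two-thirds loss of expression in otherwise healthy cells is unlikely. EGFP is acid-sensitive, but it sits in the cytosol and nucleus, which should be near neutral at 48 hours.

Bafilomycin can also slow endosomal maturation and receptor recycling, so some of the decrease could reflect altered trafficking or uptake. That is plausible, but these effects largely follow from blocking acidification, and initial uptake would have to collapse to explain the whole result. It mainly limits how precisely you can name the affected step.

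Sonication and dichloromethane could damage some plasmid, but both arms receive the same preparation, and the vehicle signal shows that enough survives. Damage would lower overall efficiency without creating this difference.

You can therefore infer that endosomal acidification contributes substantially to gene delivery by these particles in HCT116 cells. That fits a polymer whose amines protonate and whose ketals hydrolyse in acid, although it does not distinguish polymer breakdown, proton-sponge escape and trafficking. Report roughly two-thirds less reporter fluorescence with bafilomycin, without treating the remaining third as an acid-independent pathway, since inhibition may be incomplete or wear off.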